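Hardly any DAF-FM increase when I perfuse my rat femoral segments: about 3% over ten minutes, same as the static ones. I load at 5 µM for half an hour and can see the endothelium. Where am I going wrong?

My best bet is that DAF-FM is missing a small signal. Finish a run with 1 µM acetylcholine, then 10 µM fresh DEA NONOate.

If the donor fails, load fresh DAF-FM diacetate without serum, allow 20 minutes for de-esterification, and image dimly every 30 seconds. Subtract elastin autofluorescence, which can swamp the change.

If only the donor works, suspect endothelial damage from bubbles or handling. Intact dilation to acetylcholine would point to poor dye sensitivity instead.

If both work, check shear: a 0.6 mm lumen needs roughly 2 to 4 ml/min for 10 to 20 dyn/cm² at 37°C. If that's adequate and you kill with pentobarbital, try CO2. Some formulations can silence carotid flow responses while sparing those to acetylcholine, though this is uncertain in femorals.

Confirm any rise with 100 µM L-NAME, and fall back on flow dilation in preconstricted segments.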